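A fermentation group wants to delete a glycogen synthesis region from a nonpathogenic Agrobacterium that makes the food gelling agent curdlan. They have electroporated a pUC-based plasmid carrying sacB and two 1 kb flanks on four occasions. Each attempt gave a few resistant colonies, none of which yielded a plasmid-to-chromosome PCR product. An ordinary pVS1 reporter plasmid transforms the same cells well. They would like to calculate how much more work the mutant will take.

Suppose N cells receive a donor, retain it for g generations, and recombine with probability r per generation. Expected integrants number roughly N × g × r. A pUC donor cannot replicate here, so g is small. Because r depends on the strain, the product can fall far below one. Screening and sucrose act afterward and change none of these terms.

A replicating donor should raise both the number of carriers and the time available, so use pVS1. However, every carrier is now resistant, which means replacement needs its own signature. Put spectinomycin resistance and sfGFP, bounded by directly repeated FRT sites, between the flanks. Put sacB and eforRed outside them. Cells retaining the backbone show both colors, cured parental cells show neither, and cured double recombinants show only green.

To let that last class appear, grow about eight transformants separately overnight without antibiotics. Plate on M9 with spectinomycin and 10% sucrose, restreak green-only colonies, and confirm with primers beyond both flanks. Flp excision then leaves one scar.

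This argument supplies no workload estimate, because r is unmeasured. Gauge the yield from pilot plates.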